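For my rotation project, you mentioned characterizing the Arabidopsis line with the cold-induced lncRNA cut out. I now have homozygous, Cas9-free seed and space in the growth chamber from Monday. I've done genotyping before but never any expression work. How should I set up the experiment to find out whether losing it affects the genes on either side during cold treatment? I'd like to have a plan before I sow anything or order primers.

I'd run an RT-qPCR cold time course comparing the deletion with wild type, ideally siblings with seed harvested together. Sow both on the same half-strength MS plates, stratify for three days, and grow for 10 to 14 days at 22°C.

Shift half to 4°C and sample at 0, 3, 24 and 48 hours, adjusting to cover your lncRNA's peak. Harvest warm controls simultaneously under matched light, since the clock affects cold responses. Snap-freeze four replicate plates per condition, pooling 15 seedlings per genotype.

Order primers for both neighbours, the lncRNA, PP2AA3 and UBC21 as references, and COR15A to confirm the treatment. Check efficiencies, DNase-treat the RNA and include no-RT controls. Add a pair between each breakpoint and its neighbour, since deleting terminators can let surviving promoters, even unannotated ones, transcribe into either gene.

Test delta Ct values for a genotype-by-treatment interaction. If a neighbour changes, check both strands for mutant-only readthrough by strand-specific RT-qPCR. Any effect could also reflect lost regulatory DNA, so follow up with knockdown or premature termination.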